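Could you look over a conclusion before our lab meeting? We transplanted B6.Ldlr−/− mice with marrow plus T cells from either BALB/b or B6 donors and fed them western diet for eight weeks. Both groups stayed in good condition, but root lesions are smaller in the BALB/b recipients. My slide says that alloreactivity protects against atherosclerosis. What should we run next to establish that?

Comparing allogeneic with syngeneic grafts is customary, but it also changes the genetics of plaque-building macrophages. BALB/b resistance can apparently outweigh harm from alloreactive T cells, so withhold that conclusion.

Run BALB/b marrow with and without T cells as your main comparison. Marrow alone provokes little alloreactivity, so subtract its mean plaque area from the mean with T cells. A positive difference indicates harm. Repeat with B6 donors solely to check that mismatch is required, and test whether the two differences differ. Published findings are mixed, so confirm the direction in your colony.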